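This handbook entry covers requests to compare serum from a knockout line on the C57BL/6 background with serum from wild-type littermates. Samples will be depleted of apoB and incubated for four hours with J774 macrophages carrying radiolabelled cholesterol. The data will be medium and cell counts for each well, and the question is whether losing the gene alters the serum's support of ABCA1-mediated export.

1. Pretreat labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP, and test every serum in triplicate on both. Stimulated wells alone cannot answer the request, because cAMP contributes no more than two percentage points, at most roughly a fifth of their efflux.

2. Put serum-free blanks and lipid-free apoA-I on that plate under both conditions. A severalfold apoA-I response confirms induction even when serum hardly responds. A feeble one calls for troubleshooting the cells or induction.

3. Work out 100 × medium counts / (medium + cell counts), then remove the matching blank so that background release is not credited to serum.

4. Take stimulated minus unstimulated efflux for each animal. Retain negative answers, since dropping them inflates the mean.

5. Compare genotypes using animals as replicates. Set well and animal numbers from pilot scatter, as you must resolve a fraction of a point.

6. Enter both totals and their difference in the report. Matching totals can conceal a genotype effect, so base the ABCA1 conclusion on the difference.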